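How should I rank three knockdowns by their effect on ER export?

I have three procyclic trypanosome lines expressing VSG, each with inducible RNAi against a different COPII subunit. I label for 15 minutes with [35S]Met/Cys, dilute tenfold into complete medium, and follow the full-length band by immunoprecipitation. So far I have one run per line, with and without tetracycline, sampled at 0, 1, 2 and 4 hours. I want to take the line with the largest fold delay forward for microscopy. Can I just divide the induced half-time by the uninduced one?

Best answer: Before taking ratios, check that labeling stopped when you diluted. In some lines of this kind it continues for up to 30 minutes, which hourly samples can hide. New label masks early loss and leaves your zero too low. An extra 20% lengthens the time to reach half the starting signal by about a quarter, so unequal carryover could reorder close candidates. The effect is known from only a few related lines, so test yours.

1. Run pilot chases with and without cycloheximide in induced and uninduced cultures, sampling at 0, 5, 10, 20 and 30 minutes. Try 10–100 µg/mL final to find the lowest dose that stops incorporation.
2. Have the drug already in the prewarmed complete medium. Pulse for 15 minutes at 10⁸ cells/mL, add nine volumes of that medium, mix, and chill the zero sample immediately.
3. Immunoprecipitate cells and medium, since surface VSG is cleaved and released. Add the full-length and released signals. A sustained rise means continued labeling, while a fall suggests degradation or poor recovery.
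4. If the total rises without drug, use cycloheximide in all the cultures you are comparing. If it is flat, dilution suffices. Dropping early points or normalizing to the peak is a poor substitute, because transport has begun by then.
5. Chase three biological replicates for about four hours. The full-length band should decline without an early rise as the fragment accumulates.
6. Fit the fraction remaining to F(t) = exp(−kt), and calculate ln(2)/k with a confidence interval. Blocking translation could affect trafficking, so also compare the later decay rates with and without drug.

Now take your ratios, carrying the uncertainty through. Half-times longer than the chase are imprecise and may not support a ranking. Each also includes surface delivery and cleavage as well as ER exit.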